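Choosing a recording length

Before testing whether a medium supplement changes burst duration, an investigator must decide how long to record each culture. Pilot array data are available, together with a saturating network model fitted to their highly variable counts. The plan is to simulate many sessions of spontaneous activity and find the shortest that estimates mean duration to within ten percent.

The answer depends on how simulated bursts stop. In a negative-binomial fit, random lulls appear to extinguish self-sustaining firing. A default Poisson simulator suppresses those lulls, giving abundant, overlong bursts, while a Poisson refit tends to give hardly any. Either can misstate the recording time required.

Generate each electrode's count in each bin as Poisson(gλ), using the model's mean λ, its shape r and a new independent g ~ Gamma(shape r, scale 1/r). Since the distortion is unquantified, check both samplers against the pilot durations. Then lengthen the simulated sessions until the precision target is met.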